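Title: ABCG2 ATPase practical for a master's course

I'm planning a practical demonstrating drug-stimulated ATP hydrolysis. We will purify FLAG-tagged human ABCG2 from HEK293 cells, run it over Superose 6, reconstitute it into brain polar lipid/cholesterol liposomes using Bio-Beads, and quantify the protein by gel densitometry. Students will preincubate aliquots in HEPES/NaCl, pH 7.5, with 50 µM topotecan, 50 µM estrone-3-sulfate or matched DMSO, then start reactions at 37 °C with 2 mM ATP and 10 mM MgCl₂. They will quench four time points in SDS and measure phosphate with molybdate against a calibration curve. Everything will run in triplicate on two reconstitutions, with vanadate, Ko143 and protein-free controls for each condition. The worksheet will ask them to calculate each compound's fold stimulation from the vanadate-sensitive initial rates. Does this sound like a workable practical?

Fold stimulation is one rate divided by another, so we should check which errors the two rates share. Densitometry is approximate, and some transporters will face inward, where ATP cannot reach them. Both affect specific activity, but drug and DMSO aliquots come from the same reconstitution, so these factors divide out. That could fail if a compound made the vesicles permeable to ATP, but neither is likely to act as a detergent at 50 µM in cholesterol-containing membranes.

Could the compounds alter the readout itself? Topotecan is yellow, but it absorbs far from the wavelengths used for the usual molybdenum blue measurement, and a constant offset would not change a slope. Estrone-3-sulfate contributes no phosphate. ATP can hydrolyse in the acidic colour reagent, and lipid can add turbidity, but SDS disperses the vesicles, and the matched vanadate and protein-free controls account for these backgrounds. Vanadate also inhibits some contaminating ATPases, which would inflate both rates and pull the ratio towards one. Affinity purification and size exclusion make that unlikely to matter, and Ko143 independently checks that the activity belongs to ABCG2.

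Then we need room to see stimulation. ABCG2 has appreciable basal activity and can respond poorly in detergent, but liposomes containing cholesterol are a suitable setting for a substrate response. Both compounds are transported substrates at plausible concentrations. Their effects may be modest and unequal, which is fine because the worksheet asks for stimulation at one concentration, without requiring a maximum. Magnesium is in excess, 2 mM ATP should support steady early turnover, and four time points let students spot curvature from ATP depletion or ADP accumulation.

I would run the practical as planned. I am fairly confident that it will give interpretable fold stimulations, because the main uncertainties either affect both rates proportionally or are exposed by the existing controls. The remaining risk is a smallish effect, particularly with topotecan, which would still be a valid result for students.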